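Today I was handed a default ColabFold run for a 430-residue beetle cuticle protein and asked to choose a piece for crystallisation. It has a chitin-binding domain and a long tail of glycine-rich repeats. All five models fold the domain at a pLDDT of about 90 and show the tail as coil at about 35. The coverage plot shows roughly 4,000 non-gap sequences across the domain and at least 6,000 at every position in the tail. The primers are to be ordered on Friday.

AlphaFold2 draws much of its structural information from the sequences aligned at each position, so what a coil means depends on the depth beneath it. With low-complexity repeats, MMseqs2 sometimes aligns the neighbouring domain and almost nothing else. The coil may then reflect the search, and I would rerun the unmasked sequence with Jackhmmer before cutting anything away.

Here, though, every position in the tail has at least 6,000 sequences. That is a count for each residue, so hits to the domain cannot be hiding an empty stretch. The search reached the repeats, and I would expect little benefit from another one.

I will read the prediction in the ordinary way. The domain is confidently folded, while the tail has no confident structure and may be disordered, although this does not establish how it behaves in cuticle. I will set the boundaries using pLDDT and predicted aligned error, leave a few spare residues at either end of the domain, and omit the tail. The primer order can go ahead on Friday.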